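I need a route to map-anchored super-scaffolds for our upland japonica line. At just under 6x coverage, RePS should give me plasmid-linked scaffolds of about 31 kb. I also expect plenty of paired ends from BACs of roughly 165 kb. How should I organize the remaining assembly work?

Those inserts cover about five scaffolds, so linking with them immediately could nearly double my span, and plentiful ends won't protect me. I need shorter-range joins first. An existing indica draft, even a broken-up one, can provide them without more sequencing. I'll align to it and join scaffolds that unique anchors show to be consecutive, insisting on at least two pieces of evidence apiece. Only order, orientation and rough gap lengths will come across, never bases. After that I'll add the BACs, anchor to the map, and compare total span with an independent genome size.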